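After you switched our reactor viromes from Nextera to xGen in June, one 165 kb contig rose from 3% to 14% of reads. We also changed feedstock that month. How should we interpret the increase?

I'd treat it as a probable library effect until shown otherwise, although these data alone can't separate kit from feedstock.

- Modified DNA is my first suspect. A length of 165 kb suggests a T4-like phage. T4's glucosylated, hydroxymethylated DNA can get a severalfold larger share with single-stranded ligation methods like xGen than with tagmentation, enough to explain your jump. If so, 14% is probably nearer the truth. Not all relatives share this modification, so look for genes such as dCMP hydroxymethylase and glucosyltransferases.
- Base composition could contribute, because Nextera tends to underrepresent AT-rich DNA. Check whether other low GC contigs jumped at the same time.
- A real bloom is plausible if the feedstock favoured its host. A rise over several samples, with a shift in the likely host, would support that, whereas a single step at the switch favours the kit.

The decisive test is to remake two or three archived pre-June extracts with xGen, alongside a later one. If the old samples now give about 14%, the kit explains it. If they stay near 3%, the change is real, and an intermediate value suggests both. For a quicker answer, run qPCR for the contig on extracts from either side, normalised to reactor volume, which also shows whether it rose or others fell.

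Without archived material, prepare one current extract with both kits. Meanwhile, analyse the two periods separately. Even a real rise would need a control reactor or repeat switch to pin it on feedstock.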